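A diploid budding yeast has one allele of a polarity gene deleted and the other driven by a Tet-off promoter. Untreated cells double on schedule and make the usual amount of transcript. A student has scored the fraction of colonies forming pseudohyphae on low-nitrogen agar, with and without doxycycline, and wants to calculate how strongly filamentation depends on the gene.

These scores arise through two successive changes. Strain construction takes filamentation from the wild-type value W to the untreated value U, and repression takes it on to R. Hence R/W = (U/W) × (R/U).

The student has only the second factor, which equals the total only if U equals W. Normal growth and transcript cannot establish that, because neither measures filamentation. She must therefore score the parent, her strain and a native-promoter add-back together, with and without drug, and report all three ratios. A low U/W that the add-back corrects belongs to the gene's effect.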